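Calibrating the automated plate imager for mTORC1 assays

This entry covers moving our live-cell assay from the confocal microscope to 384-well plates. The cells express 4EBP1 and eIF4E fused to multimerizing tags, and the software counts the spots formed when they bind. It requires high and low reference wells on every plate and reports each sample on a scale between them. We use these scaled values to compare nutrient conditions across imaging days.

A quick calibration against fed T37A/T46A/S65A/T70A cells would overstate responses and could put samples above 100%. That mutant still gains spots when mTORC1 is inhibited, whichever instrument counts them.

1. For high wells, use 4EBP1 with alanine replacing every serine and threonine. This removes the unidentified sites thought to cause the remaining response.
2. For low wells, use Y54A/L59A, which disrupts eIF4E binding. Aspartates at the four major sites can leave a slight response at high expression.
3. Qualify both references beside wild type and the four-site mutant, using vehicle and 50 nM Torin1 for about 12 hours. Outcomes are inconsistent across labs, so we need a local check. Reject any high reference that rises with drug.
4. Compare cells within the same fluorescence gate, because expression affects clustering. Call a cell positive above ten spots, adjusting for this imager's background.
5. Using percentages of positive cells, report 100 × (sample − low)/(high − low). Take both references from the sample's own plate to limit daily drift.
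6. Blot endogenous phospho-S6K and phospho-4EBP1 before attributing a change to mTORC1, since spots also reflect phosphatase activity.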